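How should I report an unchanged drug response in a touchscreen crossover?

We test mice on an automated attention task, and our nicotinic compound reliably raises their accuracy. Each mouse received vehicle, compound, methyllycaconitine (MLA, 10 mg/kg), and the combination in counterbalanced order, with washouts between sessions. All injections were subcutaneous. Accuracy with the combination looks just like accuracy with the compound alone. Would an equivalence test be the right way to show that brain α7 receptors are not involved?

An equivalence test could show that MLA made little difference, but it cannot show that the receptors were blocked. Little circulating MLA gets into the brain, and at your dose occupancy could be only around 15%.

With simple competition, the agonist concentration you need rises by 1/(1 − f), where f is the fraction occupied by blocker. You may have raised it by just a fifth, which an α7-dependent effect could easily survive. At 98% occupancy, you would raise it fiftyfold. Extra sessions cannot make up that difference.

For now, report that MLA did not reduce the effect, but that α7 remains possible because brain blockade was unverified. Then let measured occupancy decide which blocker you use.

First, try NS-6740, a silent agonist that desensitizes α7 and readily enters the brain. A subcutaneous dose of 10 mg/kg should approach saturation. Make sure it suppresses your compound's α7 currents in vitro, and screen it against your compound's other targets, especially 5-HT3A.

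Second, dose about four separate mice per condition with vehicle, MLA, or NS-6740, and collect forebrains at the time the task would run. The MLA estimate is thinly supported, and experience is mixed, with some labs getting real blockade, so check it yourself.

Third, incubate homogenates with 0.5–1 nM tritiated A-585539 at 4°C for five minutes and filter. Subtract the binding that remains with excess MLA. Percent occupancy equals 100 × (1 − treated specific binding/vehicle specific binding). Vary the incubation time to catch underestimates caused by dissociation.

Fourth, rerun the crossover with a nearly saturating blocker dose about 10 minutes before a low, dependable compound dose. Confirm that performance returns to baseline after washout. The blocker must leave accuracy and activity unchanged by itself, and it must block a known α7 agonist.

If your effect disappears, that supports α7 involvement. If it survives verified blockade, your equivalence test becomes evidence against a need for α7 channel activation. Knockouts can address other α7 signaling that NS-6740 might spare.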